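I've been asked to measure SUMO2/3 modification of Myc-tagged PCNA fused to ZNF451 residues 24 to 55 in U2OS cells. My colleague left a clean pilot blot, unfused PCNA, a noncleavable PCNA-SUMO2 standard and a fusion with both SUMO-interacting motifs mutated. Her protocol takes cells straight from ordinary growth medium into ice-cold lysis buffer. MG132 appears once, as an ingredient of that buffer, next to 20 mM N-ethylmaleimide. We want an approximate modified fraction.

Does the MG132 matter here? In living cells, hours of proteasome inhibition can lower modification by this module, probably because SUMO2/3 accumulates on other proteins and the free supply runs down. That finding has narrow support and varies among labs, so I would check it against vehicle if we ever dosed cultures.

These cells, however, first meet the drug as they break open. At that point, N-ethylmaleimide is disabling both the conjugating enzymes and the SUMO proteases. There is no period in which MG132 could redistribute SUMO. I'll follow her protocol as written.

First, I'll express the fusion and the three comparison constructs for 24 hours. Her negative control is suitable because both motifs are mutated, whereas changing just one could leave activity in cells.

Next, I'll give a spare fusion well 5 µM ML792 for the final four hours. This blocks the SUMO E1, so true conjugates should vanish from that lane.

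I'll then lyse everything in her cold buffer, which is Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide, with the MG132 left in. Because modification can be hard to see in whole lysate, I'll immunoprecipitate through Myc before blotting for Myc and SUMO2/3.

For each lane, I'll calculate R as the SUMO2/3 signal over the Myc signal. Dividing the fusion's R by the standard's R gives the estimate we want. I'll note beside it that molecules carrying several SUMOs make it read high.

Finally, I'll compare that value with those for unfused PCNA and the double mutant. If the intact fusion stands above both and ML792 removes its signal, I can attribute the extra modification to the module. The buffer needs no change and no extra drug comparison, so I can seed the cells today.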